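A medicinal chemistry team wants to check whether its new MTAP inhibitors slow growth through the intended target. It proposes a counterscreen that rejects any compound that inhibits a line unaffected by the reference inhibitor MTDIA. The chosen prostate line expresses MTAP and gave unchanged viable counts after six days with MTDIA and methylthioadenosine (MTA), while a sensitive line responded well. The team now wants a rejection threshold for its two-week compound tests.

Any threshold assumes that MTAP inhibition leaves this line unharmed, which takes at least 12 days to establish. The necessary test follows from how the counts are produced.

1. **Growth suppression is thought to depend partly on accumulated MTA.** Because MTA escapes into the medium, unsupplemented cells can seem insensitive even at very high doses. Therefore, pair a broad MTDIA titration, beginning near 1 nM, with 0, 10 and 20 µM MTA, and include each level without inhibitor.

2. **Counts record the history of growth.** With equal seeding, ln(treated/control) equals minus the growth-rate deficit accumulated over time. If cells initially buffer the inhibition, that sum stays near zero for days. A curve that is level on day 6 can thus yield a nanomolar IC50 on day 12, however promptly another line responded. Measure on days 4, 8 and 12. A rise in MTAP protein may supply the buffer, but a blot showing it is only suggestive.

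3. **A deficit shows only while controls grow and exposure persists.** Exchange medium, inhibitor and MTA at 48-hour intervals. At each measurement, count a small sample and reseed the remainder in a bigger vessel.

4. **Sampling removes future descendants.** If fractions f₁ and f₂ were carried forward, the corrected day-12 total is C = N/(f₁f₂). Calculate C(treated)/C(matching MTA-only control). The dose where this equals 0.5 is the absolute IC50.

5. **That dose drops as the deficit builds.** The shift can be around a thousandfold. Prolong the experiment until it settles, repeat conflicting readings, and quote each value with its day and MTA concentration. Support for 12 days comes from few lines, so verify the plateau in yours.

Use this line in the counterscreen only if it remains unresponsive over the whole course. If it responds late, choose another comparator, because the two-week test would otherwise reject compounds for acting on the very target they were designed to inhibit.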